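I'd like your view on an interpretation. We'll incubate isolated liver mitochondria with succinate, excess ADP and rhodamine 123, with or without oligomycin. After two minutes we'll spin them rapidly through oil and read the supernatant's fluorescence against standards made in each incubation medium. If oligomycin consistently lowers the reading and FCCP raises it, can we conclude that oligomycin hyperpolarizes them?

Your inhibitor acts on the structures handling your dye, and such treatments can change a signal independently of the quantity sought. Anti-androgens, for example, can increase a viability dye's fluorescence without increasing cell number. In quench-mode recordings of insulinoma cells, oligomycin dims the mitochondria and mimics hyperpolarization, so one must read a mitochondria-free nuclear region and follow mitochondrial light separately.

That artifact requires mitochondrial light to reach the detector. Your mitochondria will be in the pellet, so their brightness contributes nothing.

Yes, then, you can draw the usual conclusion. Less dye in the supernatant means more uptake, as expected when ATP synthesis stops drawing on the proton gradient. Convert the readings with your standards, compare paired samples from each preparation, and report the extra uptake as evidence of hyperpolarization.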